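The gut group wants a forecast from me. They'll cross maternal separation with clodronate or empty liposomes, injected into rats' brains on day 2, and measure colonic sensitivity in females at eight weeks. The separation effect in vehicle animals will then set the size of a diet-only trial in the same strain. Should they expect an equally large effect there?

They'd be carrying a number from injected animals to uninjected ones. That transfer can fail when a sham treatment touches the pathway under study, because some of the measured effect may belong to the pairing of sham and stress.

Drug-free liposomes can change microglia at this age. Whether that, or the injection, amplifies separation's effect on gut sensitivity is unknown. If it does, clodronate would relieve a partly artificial condition, and the diet trial would find a smaller effect, perhaps none.

I can't promise an equal effect, then. I'll ask for saline and uninjected females under both rearing conditions in the first experiment. Comparing separation effects between saline and uninjected rats will test the procedure, and between empty liposomes and saline, the particles. They should size the diet trial from the uninjected estimate.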